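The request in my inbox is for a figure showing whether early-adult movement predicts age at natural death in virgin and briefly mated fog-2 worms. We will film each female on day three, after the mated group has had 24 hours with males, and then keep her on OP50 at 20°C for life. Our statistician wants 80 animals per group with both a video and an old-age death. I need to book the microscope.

Before booking anything, I have to divide the 80 complete records by the fraction likely to die of old age, which is only 0.40–0.45. That means filming up to 200 females per group, and setting up extra matings to replace failures.

Filming 90, as I would for ordinary hermaphrodites, could leave fewer than 40 records. More than half of the virgins may rupture through the vulva, while wall desiccation should barely matter. The mated females will mostly be spared rupture, but about half will have progeny hatch internally despite the short mating.

These are thinly supported rates, and reports from other labs vary. I will check them with a pilot followed through its final death, using a written definition of rupture and dating every loss.

The figure will need a table of exclusions by cause and group, and its caption must say that the relationship is conditional on avoiding rupture and hatching. I will also redraw it with those events counted as deaths, to see whether the conclusion depends on which animals were removed.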